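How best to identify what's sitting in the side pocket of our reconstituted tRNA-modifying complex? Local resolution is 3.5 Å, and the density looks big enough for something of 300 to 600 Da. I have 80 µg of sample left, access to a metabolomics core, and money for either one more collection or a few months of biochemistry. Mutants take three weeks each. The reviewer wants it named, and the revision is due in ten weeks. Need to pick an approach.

I'd put the money into biochemistry, starting with LC-MS/MS of an extract. Another collection is unlikely to establish chemical identity, even with somewhat better resolution.

1. This week, talk to the core and shortlist candidates from the pocket chemistry, homologs and every reagent at its highest concentration during preparation. Include SAM, SAH, methylthioadenosine, nucleotides and detergents, since ligands can copurify or may persist after dilution. If you assembled with concentrated nucleotide and the pocket is a vacant RNA-binding site, fit that nucleotide first, since stacking surfaces and basic residues could hold it.
2. Extract about 20 µg with cold 80% methanol, ideally after quick exchange into ammonium acetate. For a 200 kDa complex, that's 100 pmol, normally ample. Run HILIC in both ion modes alongside a matched buffer blank and an unrelated protein purified similarly.
3. By week four, confirm hits against authentic standards by retention time and fragmentation, then check their fit and contacts in the map. SAM degrades readily, so its breakdown products may dominate. If an assembly nucleotide fits outside its intended site, report it as a probable preparation artifact, with the concentration used. Reconstituting without it is the direct test, but needs another map.
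4. Start two or three pocket mutants now, in parallel. Losing the compound from a mutant that still assembles ties it to that site, and you'll have time for a second round.

If extraction finds nothing, use the reserved sample for reversed-phase LC-MS, which suits greasy ligands, or native MS to measure the bound mass. If the density joins a side chain, prioritize intact protein MS for a covalent adduct.

Should it remain ambiguous by week eight, leave it unmodeled, name your best candidate as tentative, and show the reviewer what you tested.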